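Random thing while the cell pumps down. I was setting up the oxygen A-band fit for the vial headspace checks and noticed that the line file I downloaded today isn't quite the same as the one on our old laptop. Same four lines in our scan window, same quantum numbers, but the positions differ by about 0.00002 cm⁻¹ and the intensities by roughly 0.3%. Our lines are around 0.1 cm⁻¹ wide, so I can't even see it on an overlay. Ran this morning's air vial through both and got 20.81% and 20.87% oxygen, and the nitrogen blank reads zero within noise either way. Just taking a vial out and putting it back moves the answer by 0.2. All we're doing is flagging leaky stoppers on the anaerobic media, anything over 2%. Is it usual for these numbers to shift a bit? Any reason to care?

Yes, it's quite usual, and there's no reason to care for this job. Line lists are revised as better measurements and fits come along, and changes of this size are routine between releases.

The position shift is one five-thousandth of your linewidth. The 0.3% intensity change accounts for the gap between 20.81% and 20.87%, which is under a third of what you get by reseating a vial. At your 2% threshold it amounts to just 0.006 percentage points. Your air vial and blank both read as they should, too.

Use today's file, note its source and download date alongside the fit settings, and carry on with the vials.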